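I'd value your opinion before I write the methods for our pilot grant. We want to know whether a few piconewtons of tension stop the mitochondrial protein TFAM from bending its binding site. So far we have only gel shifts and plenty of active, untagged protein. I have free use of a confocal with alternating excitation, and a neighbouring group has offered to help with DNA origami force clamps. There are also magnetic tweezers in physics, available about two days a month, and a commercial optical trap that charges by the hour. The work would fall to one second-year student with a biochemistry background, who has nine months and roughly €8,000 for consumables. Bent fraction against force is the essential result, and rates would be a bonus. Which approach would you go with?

I would use the origami force clamps with FRET on your confocal. They give bent fraction directly, work with untagged protein and suit a biochemist with expert help next door. Two days a month is too little for learning magnetic tweezers, and hourly trap fees would go largely on troubleshooting. Both would also struggle to separate one small bend from TFAM binding along the DNA handles.

Spend the first two months on a free duplex of about 30 base pairs carrying the light-strand promoter site, with dyes such as Cy3B and ATTO 647N flanking it so that the U-turn raises FRET. Titrate TFAM from about 1 to 100 nM in origami-compatible buffer, typically containing 5 to 10 mM magnesium. Allow two months to build clamps near 0, 2, 4, 6 and 10 pN, three to measure and two for slippage. Use 50 to 100 pM origami and collect a few thousand bursts per condition in three independent repeats. Budget roughly €2,500 for staples and scaffold, €2,000 for labelled strands and €1,500 for purification and slides, keeping the rest in reserve.

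The main risk is that TFAM binds DNA nonspecifically, so it may coat the origami or bind the single-stranded springs and alter the force. Make it a month-four milestone that the zero-force clamp reproduces the duplex result, and include scrambled-site and protein-free controls. Protein and origami together can also give an intermediate FRET background. If you see a middle population that is absent from the duplex with TFAM and constant across forces and sequences, fit it with a fixed area and exclude it from the bent fraction. Describe the forces as calculated, and titrate TFAM at low and high force to see whether extra protein restores bending.

Keep rates as an optional aim. Millisecond exchange will show within bursts, while slower exchange needs immobilised molecules, so include biotin staples in the first order. Name the magnetic tweezers as your fallback if coating proves unmanageable, bearing in mind that they would measure compaction by many TFAM molecules. The trap is worth paying for only if rates become essential and an experienced operator can run it.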